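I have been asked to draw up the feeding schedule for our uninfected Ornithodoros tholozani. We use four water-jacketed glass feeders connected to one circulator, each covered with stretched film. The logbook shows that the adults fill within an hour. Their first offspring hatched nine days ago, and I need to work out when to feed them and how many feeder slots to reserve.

My first thought is to copy the adult booking, but that logbook says nothing about larvae. They appear too small to attach through film, and a glass feeder still puts film between them and their meal. I could reserve every slot and get hardly any nymphs. Since they can engorge while submerged, what I really need is a water bath overnight.

They are too young for the established window of 14–32 days, so I will give them another week in darkness at 25°C and 80% relative humidity. Then I will drop five into each 1.5 mL conical tube containing 100 µL of heparinized bovine blood and leave them at 35°C until morning. The blood must be Borrelia-negative by PCR and at most a week old.

After three washes in phosphate-buffered saline and drying on tissue, each fed larva gets its own ventilated tube. Unfed ones can try again the following week.

I have no established optimum for the hours, so I will time a few tubes and wait for nymphs before expanding.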